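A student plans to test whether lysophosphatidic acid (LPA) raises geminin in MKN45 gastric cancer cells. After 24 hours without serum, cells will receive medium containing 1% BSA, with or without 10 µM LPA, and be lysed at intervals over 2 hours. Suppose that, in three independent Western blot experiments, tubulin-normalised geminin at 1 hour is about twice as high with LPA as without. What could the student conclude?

My first thought is about the BSA, because albumin can carry bioactive lipids, and adding fresh medium can itself stimulate starved cells. But both groups receive the same medium with 1% BSA, and they are compared at the same time. Any effect of the carrier alone is therefore present in both and cannot explain a twofold difference between them. If the BSA carried some LPA of its own, it would more likely raise the control and shrink the difference. Fatty-acid-free BSA is preferable, but the comparison holds either way.

I also wonder whether this could simply reflect cell-cycle progression, since geminin accumulates from S phase until mitosis. That would require something like a doubling of the geminin-rich population within an hour, which is implausibly fast for starved cells re-entering the cycle. Tubulin is also unlikely to halve in that time, so the normalisation is reasonable. A rapid change in geminin itself is believable, because it is a regulated protein whose level can respond to altered synthesis or degradation.

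I think the student can conclude that 10 µM LPA raises geminin protein about twofold at one hour in serum-starved MKN45 cells, relative to the matched carrier control. The blots do not identify the receptor, distinguish increased synthesis from slower degradation, or show an effect on DNA replication. Those would be follow-up questions for a receptor antagonist, mRNA measurements with a cycloheximide chase, and EdU labelling.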